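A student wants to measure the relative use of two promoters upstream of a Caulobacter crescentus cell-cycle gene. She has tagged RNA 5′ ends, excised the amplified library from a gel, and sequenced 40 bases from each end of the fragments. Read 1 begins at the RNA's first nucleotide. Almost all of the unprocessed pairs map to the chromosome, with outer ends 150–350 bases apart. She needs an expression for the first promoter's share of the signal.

A read of length R from an insert of length L runs max(0, R − L) bases past the insert. When short inserts slip through a gel, this overhang is adapter, which defeats end-to-end alignment and selectively hides loci with short products. Trimming and counting by length are then needed.

Her pairs measure L directly for almost the whole library. With L ≥ 150 and R = 40, the overhang is zero, so standard counting holds. If a and b are the numbers of read 1 starts at the two promoters, on the gene's strand, the first promoter's share is a/(a + b).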